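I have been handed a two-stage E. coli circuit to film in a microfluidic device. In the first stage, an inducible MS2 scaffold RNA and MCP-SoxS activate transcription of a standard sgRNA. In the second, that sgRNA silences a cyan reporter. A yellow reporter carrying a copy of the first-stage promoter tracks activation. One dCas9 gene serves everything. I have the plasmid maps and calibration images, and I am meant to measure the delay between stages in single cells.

I notice that stage one makes a guide that needs the same protein it does. Standard sgRNA probably outcompetes MS2 scaffold RNA for dCas9, so the output could choke off its own activation. If I simply filmed this, I might mistake an accidental feedback loop for the cascade's true timing.

My first job is therefore to give the second guide the first guide's scaffold. I will keep its site downstream of the cyan promoter, where bringing in SoxS should not stop it repressing. The activation sites stay about 81 bases before their transcription starts. I need MCP-SoxS for both guides, and restrained, low-leak expression so that together they do not exhaust dCas9.

Reports from different labs disagree, so I want my own evidence. I will put the second guide under a separate inducer in a test strain and image neither, either and both guides induced. Then I will repeat without its binding site. Yellow should hold steady when that guide comes on. If it fades, I will cut the guide's expression, confirm that cyan still shuts off, and only then time the cascade.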